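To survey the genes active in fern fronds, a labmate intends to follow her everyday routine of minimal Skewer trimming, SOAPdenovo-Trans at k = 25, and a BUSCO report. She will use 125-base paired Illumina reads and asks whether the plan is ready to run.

BUSCO scores arise from reads filtered and then assembled, so both stages shape them. Minimal trimming usually helps Trinity and Trans-ABySS slightly, yet in blueberry it roughly halves SOAPdenovo-Trans recovery at k = 25.

For ferns, she should check. After Rcorrector, she should build otherwise identical assemblies using her trim and Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), even if the latter drops nearly a quarter of the reads. She should also compare Trinity against strictly filtered k = 21 and multiple-k runs, which can equal or outdo it, and adopt whichever recovers frond genes best.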